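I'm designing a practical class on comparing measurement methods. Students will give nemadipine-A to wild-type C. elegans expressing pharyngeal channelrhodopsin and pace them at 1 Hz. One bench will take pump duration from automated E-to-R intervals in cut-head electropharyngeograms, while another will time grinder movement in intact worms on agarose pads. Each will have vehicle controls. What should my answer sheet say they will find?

Your benches will use one word, duration, for intervals with different endings. Two methods can both be accurate and still disagree if something changes after the first has stopped counting.

The electrical bench stops at R, which marks repolarization of the corpus. The video bench follows the grinder in the terminal bulb, which repolarizes later, at the small r spike. So the first group may find no significant drug effect while the second finds longer pumps. Students could easily blame poor filming, or conclude that the drug works only in intact animals. That nemadipine-A lengthens paced wild-type pumps is something you have to know rather than deduce from its being a channel blocker. Results from other labs are mixed, so rehearse the practical before printing an answer.

Have the electrical bench reopen coded traces and mark r by hand, looking for a small recurring deflection in R's direction before the next pump. They should report E-to-R, E-to-r and the fraction scorable. The video bench should time movement onset to maximal displacement, averaging many pumps, since twenty frames per second resolves only 50 ms. Don't promise matching percentages across the two preparations. Give credit for concluding that pump duration is unchanged only when it rests on E-to-r or grinder timing.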